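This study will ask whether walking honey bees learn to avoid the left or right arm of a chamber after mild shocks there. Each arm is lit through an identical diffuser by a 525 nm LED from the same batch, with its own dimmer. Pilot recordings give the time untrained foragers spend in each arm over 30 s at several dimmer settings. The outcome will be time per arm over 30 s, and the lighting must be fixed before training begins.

We will match the lamps on time spent, fitting (tLeft − tRight)/(tLeft + tRight) against log intensity ratio and adopting the zero crossing. Such a match can mislead when one light retains bees longer, as UV does, and is dimmed until it loses first entries. Here both lamps have the same spectrum, so neither has a colour advantage in retention, and calibration shares the outcome's readout and window. The ordinary match is therefore appropriate. Training will begin once fresh bees give an index whose confidence interval lies within ±0.15.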